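Two days after you give lab-grown retinal tissue a morpholino, a molecule that makes cells skip a piece of RNA, you may see very little skipping. Flat cultures would respond within days. In mature retinal tissue the effect builds for weeks, possibly because entry and RNA replacement are slow.

Now take leaves engineered to make the bioplastic PHB. Harvest when a fluorescent reporter would be brightest, and working constructs can look dead, probably because polymer builds up so gradually. In each case, a quicker system's timetable turns a delay into an apparent failure.

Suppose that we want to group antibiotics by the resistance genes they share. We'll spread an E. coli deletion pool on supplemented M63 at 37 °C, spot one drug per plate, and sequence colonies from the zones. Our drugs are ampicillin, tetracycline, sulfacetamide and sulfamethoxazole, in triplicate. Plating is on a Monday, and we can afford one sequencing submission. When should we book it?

Wednesday is tempting, because the lawns will be complete. But the lawn is our flat culture, our bright reporter. The slow product is a colony inside the zone, where even a resistant cell may be partly inhibited. Pick on Wednesday and two drugs could enter our analysis with empty gene lists, hiding whatever they share.

Which two? No analogy tells you that. It's a known property of the sulfonamides that their resistant colonies can need about a week, where other classes need 48 hours. And while the retina and leaf protocols involve repeat treatments, here we add only time.

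So photograph everything on Wednesday, and pick and store the ampicillin and tetracycline colonies. Leave both sulfonamides incubating until the following Monday, alongside their parent-only controls. Then pick up to about 48 colonies per plate, and book the sequencing for after those samples are ready.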